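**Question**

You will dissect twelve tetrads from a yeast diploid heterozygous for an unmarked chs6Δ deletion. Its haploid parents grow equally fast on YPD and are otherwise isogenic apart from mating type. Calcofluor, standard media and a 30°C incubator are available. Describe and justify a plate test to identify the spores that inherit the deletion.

**Model answer**

Slow growth might be confused with dye sensitivity, but the parents' equal growth removes that concern.

A yes-or-no test at one dose can misclassify responses too small to cross its threshold. Thus chs6Δ strains with partly restored chitin can appear resistant on YPD with 50 µg/mL calcofluor. They require neutral-buffered synthetic medium, as higher doses on YPD can inhibit trafficking mutants nonspecifically.

That error needs an intermediate class, and this cross has none. With no suppressor segregating, every spore has either normal chitin or the low level of chs6Δ.

Therefore spot the segregants and both parents on ordinary YPD, with and without 50 µg/mL calcofluor. Score after two to three days at 30°C. Resistant segregants carry the deletion, and each complete tetrad should contain two.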